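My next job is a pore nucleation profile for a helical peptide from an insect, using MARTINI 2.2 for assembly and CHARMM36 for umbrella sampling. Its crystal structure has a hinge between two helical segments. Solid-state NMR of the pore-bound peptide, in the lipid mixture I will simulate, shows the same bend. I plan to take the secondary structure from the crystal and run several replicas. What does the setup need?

I will keep the hinge when I assign the secondary structure, exactly as the crystal gives it.

The case that calls for more thought is a peptide like melittin, where experiments indicate spanning helices in the pore. There, a kinked assignment yields a higher nucleation free energy than a continuous helix, because short atomistic windows preserve the starting structures, and both profiles look converged. Labs report differing results on that effect, so in such a project I would check both assignments myself and report both if they disagreed.

Here, the NMR shows that my peptide is bent inside the pore, in the relevant lipids. Imposing a continuous helix would start it in a shape that contradicts the evidence.

I will therefore generate the hinged topology, assemble three independent sets of starting configurations, backmap them and equilibrate. Then I will run the umbrella windows, check histogram overlap and drift, and combine the data. I will report the hinged profile with its replica error and give the NMR as the basis for the assignment.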